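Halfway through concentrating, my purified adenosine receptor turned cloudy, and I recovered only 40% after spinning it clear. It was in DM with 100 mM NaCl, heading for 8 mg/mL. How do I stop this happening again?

The receptor most likely aggregated because it is only marginally stable in DM, and the high concentration at the filter surface tipped it over. I would change the following, in this order:

1. Exchange into 0.03% DDM with 0.006% CHS, or 0.01% LMNG with 0.001% CHS, while it is bound to the affinity resin. Both are much gentler. If you need DM downstream, add CHS and exchange late.
2. Keep a saturating ligand present throughout, such as 10 µM ZM241385 if this is A2A and an antagonist suits your experiment.
3. Spin at about 1,500 g at 4 °C, mixing every five minutes. Use a 100 kDa filter to limit detergent buildup, checking the flow-through for receptor, and drop to 50 kDa if it leaks. At 50 kDa, try polyethersulfone, which tends to pass DM and DDM more freely than regenerated cellulose, though that may not hold with CHS or LMNG.
4. Try 300 mM NaCl and 10% glycerol, which often improve solubility.

Before risking another preparation, concentrate small aliquots in the old and new buffers and compare recovery and SEC profiles. Keep an unconcentrated control, because if that also aggregates overnight, the problem is stability rather than the spin.

If it always clouds at the same concentration, stop below that or elute from a small affinity column in minimal volume. Check your surviving 40% by SEC and ligand binding before using it, and discard the pellet.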